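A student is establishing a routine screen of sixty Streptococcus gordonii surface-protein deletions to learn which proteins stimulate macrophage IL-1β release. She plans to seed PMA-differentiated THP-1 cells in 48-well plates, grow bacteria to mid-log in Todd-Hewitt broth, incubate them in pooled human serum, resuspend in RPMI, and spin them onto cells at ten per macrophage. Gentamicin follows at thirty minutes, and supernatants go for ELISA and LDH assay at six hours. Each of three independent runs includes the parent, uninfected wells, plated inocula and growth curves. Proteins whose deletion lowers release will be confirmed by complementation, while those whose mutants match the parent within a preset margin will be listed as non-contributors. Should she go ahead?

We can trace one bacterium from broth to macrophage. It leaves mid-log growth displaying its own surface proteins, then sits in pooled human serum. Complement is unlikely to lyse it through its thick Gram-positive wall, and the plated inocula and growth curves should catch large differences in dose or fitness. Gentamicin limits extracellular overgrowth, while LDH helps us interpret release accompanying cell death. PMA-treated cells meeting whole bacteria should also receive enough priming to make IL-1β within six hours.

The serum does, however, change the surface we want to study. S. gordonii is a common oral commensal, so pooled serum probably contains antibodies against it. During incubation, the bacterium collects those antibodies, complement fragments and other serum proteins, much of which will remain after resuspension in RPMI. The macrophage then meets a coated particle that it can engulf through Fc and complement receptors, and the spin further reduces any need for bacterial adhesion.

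Will every mutant then be engulfed as often as the parent? Removing a surface protein can change clumping, adhesion or how much complement is deposited, so we cannot assume so. Once gentamicin arrives at thirty minutes, the live dose is whatever got inside, and plated inocula count only what was offered.

Suppose a mutant is half as stimulatory but is ingested twice as readily. If release follows load, it matches the parent and a real contributor is dismissed. A poorly ingested mutant could instead look like a hit, and complementation would agree because it restores uptake too. Omitting serum would not guarantee equal uptake either. IL-1β does not track ingestion in every system, so we have to test that link and cannot simply divide by bacterial counts.

She should make two changes before starting. First, she should measure uptake alongside release for the parent and all sixty mutants, with and without serum, by washing, lysing and plating parallel wells after about an hour of gentamicin. Second, wherever uptake differs, including among apparent negatives, she should titrate the inoculum and compare IL-1β at matched intracellular loads. Only a match at comparable load supports listing no detectable contribution.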